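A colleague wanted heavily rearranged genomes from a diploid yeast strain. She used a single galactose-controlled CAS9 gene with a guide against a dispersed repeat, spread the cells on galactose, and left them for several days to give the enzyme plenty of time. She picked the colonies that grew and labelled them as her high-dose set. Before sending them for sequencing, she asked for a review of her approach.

Most cells that survive continuous cutting have lost CAS9, probably because the breaks themselves remove it and so end the damage. Her colonies are therefore worth sequencing, including those without the gene, but "high-dose" is misleading. She should expect around three alterations apiece, aneuploidy aside, which is also what two to four hours of induction delivers. The extra days mainly kill cells. Next time she should pulse, then plate on glucose. Evidence for this plateau is limited, so she should sequence a few pulsed clones alongside her current set.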